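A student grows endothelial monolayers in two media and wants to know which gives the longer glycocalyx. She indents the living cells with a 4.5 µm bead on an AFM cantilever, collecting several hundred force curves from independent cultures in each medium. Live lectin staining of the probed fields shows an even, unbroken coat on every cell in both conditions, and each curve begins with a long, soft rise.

**1. The usual approach is to fit a brush model and pool the lengths. When does that mislead?**

It misleads on patchy surfaces such as excised arteries. Bare sites often stiffen with depth, which the model interprets as a short brush on a stiff cell. Missing coat then looks like thinner coat, so such curves must be classified first.

**2. Does that apply to these cultures?**

No. The coat is continuous wherever she probed, and every curve shows the soft layer. There are no bare sites to contribute false lengths, so pooling is right. Forcing two clusters would merely divide one population.

**3. How should she proceed?**

She fits F = (16/9)E√R δ^(3/2) near maximum load, with bead radius R and indentation δ, obtaining modulus E and contact position Z₀. From piezo position Z, increasing toward the sample, and deflection d, she calculates h = Z₀ − Z + d + δ. Fitting F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 gives length L and grafting density N. She averages log L within each culture and compares the media.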